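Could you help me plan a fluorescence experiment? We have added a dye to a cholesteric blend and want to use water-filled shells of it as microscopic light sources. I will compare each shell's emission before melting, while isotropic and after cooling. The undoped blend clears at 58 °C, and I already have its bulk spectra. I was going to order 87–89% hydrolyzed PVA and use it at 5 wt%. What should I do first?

Change the order to PVA that is at least 98% hydrolyzed, and use it on both sides of the shell. Your last measurement requires a return from the isotropic phase, which is when shells coated with 87–89% PVA tend to burst, within seconds, despite having tolerated heating.

A good choice is 99+% PVA of 85–124 kg/mol at 5 wt%, dissolved at roughly 90–95 °C. It also preserves tangential anchoring until clearing, so an anchoring switch should not complicate your warming spectra.

Next, measure the clearing onset with the dye included. Count a few dozen shells, bring them toward that temperature at about 0.3 K/min and clear them. Begin filming between crossed polarizers, then cool and recount. Even brightening is encouraging, while isolated bright islands signal trouble. Do this before making a full batch, because the survival evidence is qualitative and may not extend to your blend.

Finally, collect every spectrum that needs aligned helices before melting. Survivors return with randomly oriented helices, so altered emission need not mean that the dye has changed.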